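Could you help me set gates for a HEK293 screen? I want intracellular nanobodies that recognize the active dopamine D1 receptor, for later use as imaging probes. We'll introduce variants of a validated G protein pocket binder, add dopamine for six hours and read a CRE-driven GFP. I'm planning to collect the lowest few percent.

GFP accumulates over hours, reflecting receptor supply and activation as well as G protein access. Pocket binding therefore needn't mean dimming. In yeast, active-state nanobodies amplify a mutant angiotensin receptor's agonist response twofold to tenfold or beyond, whereas one silences the adenosine A2A receptor. Your system could go either way.

Before gating, express your validated binder and an irrelevant nanobody in separate cultures. Compare per-cell GFP with zero, intermediate and maximal dopamine. Sort variants in whichever direction the binder shifts the signal. If it doesn't shift, verify its expression and the dopamine response, and bank bright and dim cells separately.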